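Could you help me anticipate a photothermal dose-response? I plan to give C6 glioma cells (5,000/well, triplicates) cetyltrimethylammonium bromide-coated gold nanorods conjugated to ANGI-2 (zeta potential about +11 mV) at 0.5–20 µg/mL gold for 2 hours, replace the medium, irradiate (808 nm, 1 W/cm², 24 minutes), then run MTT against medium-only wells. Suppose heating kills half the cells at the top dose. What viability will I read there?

Your treated wells differ from the medium-only wells in more than heating, because they have also spent two hours with a cationic detergent carried on the rods. CTAB damages membranes and mitochondria, so it can lower MTT reduction in the dark, and your reference cannot cancel that.

Could there be enough? For typical rods, 20 µg/mL gold carries very roughly 1–3 µM CTAB as a full bilayer, plus whatever remains free after washing. Low micromolar concentrations can already harm cultured cells. The +11 mV potential suggests partial replacement or masking of the coating, but does not show that it is gone. A short exposure helps, although changing the medium leaves bound and internalised rods behind. Even 20% dark toxicity would turn a 50% reading into 40%, and that much is plausible here.

The other difference arises if the reference wells skip irradiation. Water absorbs weakly at 808 nm, so the light alone should do little, but 24 minutes outside the incubator can shift temperature and pH. This is probably minor, and identical handling removes it.

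I would expect a reading below 50%, approximately half the viability that the same dose leaves in the dark. Dark survival of 80% would give 40%, and 40% would give 20%; the actual figure needs measuring for your preparation. Run the full dose series without irradiation, add laser-only wells, and divide each irradiated value by its matching dark value. That ratio should be near 50% at the top dose, provided the two injuries act independently.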